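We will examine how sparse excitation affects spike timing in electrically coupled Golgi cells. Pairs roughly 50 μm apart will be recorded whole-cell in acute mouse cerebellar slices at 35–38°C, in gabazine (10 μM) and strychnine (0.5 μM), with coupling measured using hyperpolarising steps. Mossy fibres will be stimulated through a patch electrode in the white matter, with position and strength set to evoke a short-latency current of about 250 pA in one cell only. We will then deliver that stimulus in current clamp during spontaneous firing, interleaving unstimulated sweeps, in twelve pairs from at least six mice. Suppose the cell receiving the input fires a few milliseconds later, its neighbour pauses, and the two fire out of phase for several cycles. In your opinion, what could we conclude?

Let's start with what the neighbour feels. A gap junction passes current according to the voltage difference between cells, and membrane capacitance filters out fast events. The brief spike therefore transfers poorly, while the long afterhyperpolarisation transfers well. An extra spike resets one cell and delays the other, pushing them out of phase.

Could we be stimulating the Golgi axon directly? With no synaptic input, we would expect an all-or-none action current, typically in the nanoampere range, and an almost immediate spike rising abruptly from baseline. We instead have 250 pA and a delay of milliseconds, with the electrode in white matter, while Golgi axons ramify in the granular layer. Direct activation is unlikely, and we can look for the preceding EPSP in the same traces.

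What else could pause the neighbour? We have blocked GABA-A and glycine receptors, but glutamate could hyperpolarise it through mGluR2. That would require substantial glutamate reaching a cell with no detectable fast current after one weak stimulus, which is also unlikely. Without transmission between the cells, we would expect the neighbour to keep the timing seen in unstimulated sweeps, yet it pauses.

So, provided the pairs fire together in unstimulated sweeps, we can conclude that sparse mossy fibre excitation transiently desynchronises coupled Golgi cells, exciting one and inhibiting its neighbour without fast inhibitory synapses. The likeliest mechanism is spread of the afterhyperpolarisation through gap junctions. Desynchronisation of the wider network is a reasonable prediction from these pairs.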